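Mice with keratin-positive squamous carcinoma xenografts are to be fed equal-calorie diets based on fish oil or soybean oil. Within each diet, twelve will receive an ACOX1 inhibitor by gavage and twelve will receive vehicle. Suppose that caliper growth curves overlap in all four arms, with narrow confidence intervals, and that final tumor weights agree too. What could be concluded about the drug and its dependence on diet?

**Model answer.** Both readouts gather everything present into one number, although the question concerns a single component. Such numbers exaggerate that component, especially once it becomes a minority. For example, bacterial polysaccharide is estimated from how much Congo red a culture removes from solution, but gentamicin in the medium can precipitate the dye too, inflating estimates and obscuring differences between strains.

Here, bulk is the dye removed and living cancer is the polysaccharide. Agreement between weight and volume offers little reassurance, as both include the same extraneous material. One may conclude that bulk was essentially unchanged. Claiming that the drug fails, or that diet is irrelevant, could bury a response confined to one diet.

Specifically, ACOX1 inhibition in fish-oil-fed hosts can lower cancer-cell content without measurably shrinking xenografts. The likely explanation, on limited evidence, is that fluid, necrosis and perhaps stroma hold the space. Size and weight should therefore rank below histology. Quantify pan-keratin-positive cells with intact nuclei outside necrosis, blind, over whole sections from at least three levels. Avoid selecting healthy-looking fields, and retain torn sections, which may come from the best responders. Then compare viable burden between drug and vehicle on each diet.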